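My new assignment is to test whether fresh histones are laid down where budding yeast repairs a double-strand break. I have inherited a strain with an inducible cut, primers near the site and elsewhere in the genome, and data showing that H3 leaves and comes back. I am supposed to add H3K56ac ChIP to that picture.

What would I actually be counting? ChIP sees only histones that have arrived and still carry the mark. Sirtuins seem to erase it almost as it arrives, so I should expect an unchanging ratio even when assembly works. I cannot rely on the checkpoint turning down Hst3 to prevent that.

I therefore need two cultures, one untreated and one with sirtuins blocked by 25 mM nicotinamide from before reassembly onward. I will check cutting, repair and Rad53 phosphorylation in each. Since the mark dwindles even with inhibitor, my samples must bracket the arrival of the repair product tightly.

Using the same chromatin for both antibodies, I will work out R = (H3K56ac IP/input)/(H3 IP/input) at about 0.6 kb and at an uncut site, then plot each relative to its own starting value.

A fleeting increase at the break alone, and only with nicotinamide, would support deposition followed by erasure. It would not identify the enzyme. The precedent is slim and involves only single-strand annealing, so I will pilot the timing first.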